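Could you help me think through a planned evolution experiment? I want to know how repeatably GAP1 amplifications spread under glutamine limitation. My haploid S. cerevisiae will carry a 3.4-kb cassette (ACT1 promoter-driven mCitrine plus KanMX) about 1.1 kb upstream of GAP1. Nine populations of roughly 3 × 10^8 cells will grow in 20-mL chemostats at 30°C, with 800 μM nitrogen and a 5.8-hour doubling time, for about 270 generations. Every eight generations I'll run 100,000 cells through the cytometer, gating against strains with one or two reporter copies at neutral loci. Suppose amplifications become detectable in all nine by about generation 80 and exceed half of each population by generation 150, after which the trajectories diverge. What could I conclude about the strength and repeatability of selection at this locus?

Picture a cell in your vessel. Glutamine is consumed almost as soon as it drips in, GAP1 is strongly expressed, and washout threatens constantly. Extra permease should let that cell capture more nitrogen and divide sooner, and the neighbouring reporter will usually be amplified along with it.

Does the cell still report that state at the cytometer? Once sampled, it exhausts the remaining glutamine, and transfer to buffer or richer medium may alter Gap1 trafficking within minutes. But you are reading stable mCitrine, accumulated over hours from a constitutive promoter. A short wait changes neither that pool appreciably nor the DNA behind it, and certainly not enough to mimic a doubling. A large or budded cell also looks brighter, but sonication, singlet gating, scatter normalization and controls grown under the same limitation should handle that.

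Inside the vessel, the cell also has rivals. Among 3 × 10^8 cells, amplifications probably arise many times, so the curve sums many lineages competing with each other and with other adaptive mutants. That limits how precisely you can infer any one allele's fitness.

You could conclude that GAP1 amplification is strongly and repeatably selected under these conditions, since drift cannot produce that rise nine times in populations this large. Going from 1–5% at generation 80 to 50% at generation 150 implies roughly a 4–7% advantage per generation over the evolving remainder, more if they cross earlier. The later divergence fits clonal interference. Whether the same amplicon structures recur would require sequencing clones.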